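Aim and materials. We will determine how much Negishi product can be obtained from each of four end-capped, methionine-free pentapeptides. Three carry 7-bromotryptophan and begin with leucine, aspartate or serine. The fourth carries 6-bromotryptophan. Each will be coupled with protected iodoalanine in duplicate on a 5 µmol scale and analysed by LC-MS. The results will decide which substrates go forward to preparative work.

Solvent. All reactions will contain anhydrous DMSO. In the customary neat DMF, the 7-bromo pentapeptides dissolve poorly and often give little product, which could lead us to reject usable substrates and blame their side chains. DMSO dissolves these peptides and improves coupling. DMF-rich mixtures give high product levels on a 6-bromo pentapeptide.

Fixed conditions. Peptide solutions will be degassed with argon for 30 minutes. Each vial will contain activated, dried zinc (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%) and iodide (4.0 equivalents), and will be sealed under argon and stirred vigorously at 40 °C for 48 hours.

Outcomes. The primary outcome is product as a fraction of all peptide material. Remaining bromide and debrominated peptide will be reported separately, since conversion would count debromination as success. For the 7-bromo substrates, we expect nearly half product and about a quarter debrominated.

Assignment. The three 7-bromo peptides will run in neat anhydrous DMSO and the 6-bromo peptide in anhydrous 3:2 DMF/DMSO. Substrates will advance in order of product fraction, each in its assigned solvent.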